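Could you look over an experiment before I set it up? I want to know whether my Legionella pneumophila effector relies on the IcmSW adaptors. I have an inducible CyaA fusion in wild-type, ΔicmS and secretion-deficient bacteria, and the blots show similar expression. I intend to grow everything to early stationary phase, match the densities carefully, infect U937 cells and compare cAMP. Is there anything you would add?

Harvest in late exponential phase, while the density is still rising. On entering stationary phase, ΔicmS cells degrade the coupling protein DotL, which lowers export even of effectors that have no need for IcmSW. Your carefully matched wild type keeps its DotL, so you could see dependence where none exists. You needn't wait for motility, since Dot/Icm is already active in growing cells.

Begin by blotting equal cell amounts from hourly samples of both strains to see when the mutant's DotL starts falling. For the assay, add IPTG in early exponential phase and allow about 2.5 hours, timed to finish before that fall. Recheck fusion levels, wash, spin equal numbers onto differentiated U937 cells, and read cAMP an hour later. Subtract the secretion-deficient background from both readings, then divide mutant by wild type.

Include RalF, which should give about one, and SdeA, which should give much less. If RalF is low with equal expression, collect sooner. I can't tell you how large the error would be on your original schedule, but running RalF at both phases will show you.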